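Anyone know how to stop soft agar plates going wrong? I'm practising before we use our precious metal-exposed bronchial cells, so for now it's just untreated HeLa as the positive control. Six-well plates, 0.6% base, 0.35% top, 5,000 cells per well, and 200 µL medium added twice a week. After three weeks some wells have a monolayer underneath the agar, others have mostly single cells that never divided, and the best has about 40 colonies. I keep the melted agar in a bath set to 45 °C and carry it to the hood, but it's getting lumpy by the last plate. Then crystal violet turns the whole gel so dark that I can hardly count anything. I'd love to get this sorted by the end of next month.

Agar temperature is my best bet, since hot agar injures cells and half-set agar leaves gaps that let them reach the plastic. Switch the top layer to 0.35% low-melting-point agarose, which stays liquid at 37 °C. If you keep ordinary agar, stand it in a beaker of 42 °C water in the hood and mix one plate's worth at a time, adding cells once the mixture is just below 40 °C.

For the monolayers, use untreated plates and 2 mL of base, covering each well completely. Let it set for 30 minutes, add 1 to 1.5 mL of top layer, and allow another 30 minutes at room temperature before incubating.

Note the pouring order. Undivided cells in the first wells suggest heat, while failures in shrunken gels suggest drying, so put sterile water between the wells. If growth is poor everywhere, make sure you're using warm 2× medium to give full-strength medium and 10% serum in both layers, then try a fresh HeLa vial.

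Drop the crystal violet to 0.005% for an hour and destain in water. Alternatively, 200 µL of 1 mg/mL nitroblue tetrazolium overnight at 37 °C stains live colonies against a clear gel.

Start two batches a week apart. Small clusters by day seven mean you're on track, leaving time for a confirming run.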